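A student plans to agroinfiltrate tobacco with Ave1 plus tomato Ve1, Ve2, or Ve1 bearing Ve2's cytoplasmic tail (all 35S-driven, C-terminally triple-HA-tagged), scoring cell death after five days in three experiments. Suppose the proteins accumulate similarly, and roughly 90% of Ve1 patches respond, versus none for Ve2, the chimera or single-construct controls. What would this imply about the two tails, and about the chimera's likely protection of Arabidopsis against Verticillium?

Your cleanest comparison is Ve1 against the chimera, since they share the ectodomain, promoter and tag, and accumulate similarly. A triple HA tag could interfere with a short cytoplasmic tail, but tagged Ve1 responds in about 90% of patches, so it clearly permits signalling. Its effect need not be identical on both tails, but to explain this result it would have to abolish activity on Ve2's longer tail while sparing Ve1's. That is unlikely, particularly as native Ve2 also fails to provide this resistance.

The other concern is that tobacco cell death and Arabidopsis resistance are different outputs, and resistance can occur without visible death. The chimera would need to retain enough signalling to restrict the fungus while producing no response at all with both receptor and elicitor overexpressed. That is possible, but both outputs depend on the same early receptor partners, including SOBIR1 and BAK1, so a shared failure is more likely.

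I would conclude that Ve2's tail cannot substitute for Ve1's in Ave1-triggered cell death, and that protein abundance does not explain the difference. This does not show that Ve1's tail transmits the signal itself, or that it would be enough to activate Ve2. The Ve2 tail could lack a needed feature, inhibit the receptor or alter its localisation. In Arabidopsis, expect the chimera to give little or no protection against race 1 Verticillium, with disease resembling that of Ve2 or non-transgenic plants, while Ve1 protects. That remains a prediction until the plants are inoculated.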